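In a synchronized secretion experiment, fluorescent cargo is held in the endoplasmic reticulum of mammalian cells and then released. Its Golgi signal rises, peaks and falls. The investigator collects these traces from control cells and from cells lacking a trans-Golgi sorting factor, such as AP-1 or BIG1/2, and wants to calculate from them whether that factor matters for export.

The usual approach compares decay times and treats a small difference as a small contribution. Its flaw is assuming that other exits stay unchanged when sorting fails.

Write the Golgi content as dG/dt = arrival − (k_sorted + k_tubule)G. Once arrival ends, which must be checked separately, τ = 1/(k_sorted + k_tubule). Losing the factor reduces the first rate, while microtubule-dependent, apparently unsorted tubules can increase the second. Their sum may barely move.

Depolymerizing microtubules suppresses the second term, leaving τ ≈ 1/k_sorted. Accordingly, run both cell types with and without 10 µM nocodazole, starting four hours before release and keeping it present. Verify that controls still export. Record all stacks for two hours and fit A·exp(−t/τ) + C from the peak, or report the fraction retained if nothing leaves.

If τ(perturbed)/τ(control) is reproducibly larger in nocodazole, a bypass is likely. Seek it directly in cells with microtubules, as excess tubules mixing normally separate cargoes.

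This establishes a role in microtubule-independent export only. Support comes mainly from HeLa cells, so run both conditions before assuming masking elsewhere.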